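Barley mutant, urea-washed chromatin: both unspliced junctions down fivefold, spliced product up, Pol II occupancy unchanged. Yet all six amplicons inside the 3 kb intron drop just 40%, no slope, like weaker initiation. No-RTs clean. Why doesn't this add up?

It does add up if the mutant splices faster and excised intron stays in your chromatin pellet despite the urea. Junction amplicons see only unspliced RNA, whereas internal ones also count lariats. If half the wild-type internal signal is precursor, cutting that fivefold while the excised half stays constant gives your 40% drop. Slow 5′ to 3′ degradation can also hide a slope, because the leftovers are 3′-weighted and nascent RNA is 5′-weighted. Weaker initiation should instead lower Pol II occupancy and spliced product.

Retention isn't a given, so I'd test it in this order:

1. Run the junction and internal amplicons on both chromatin and total RNA, on one scale with a genomic DNA standard curve, using random-primed cDNA. Internal signal should exceed junction signal, especially in the mutant. If wild-type total RNA climbs along the intron, degradation is probably slow, and faster splicing should make the total RNA mutant/wild-type ratio rise towards the 3′ end. If it declines, expect a falling ratio. Fit both fractions together to estimate retention.

2. Treat with RNase R, which removes most linear RNA but spares lariat loops, alongside a mock digest and a linear mRNA control. A larger fraction of internal signal should survive in the mutant. Divergent-primer RT-PCR across the branch point can confirm lariats, though both tests miss debranched intron.

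3. Check normalisation against a second reference and a spike-in added to the pellet, since 40% is only about 0.7 cycles. Also compare mature housekeeping mRNA carryover, which could inflate your spliced product.

If that leaves it ambiguous, long-read sequencing of chromatin RNA with 3′ adapter ligation, enriched for your gene, would show whether splicing happens sooner after polymerase clears the intron.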